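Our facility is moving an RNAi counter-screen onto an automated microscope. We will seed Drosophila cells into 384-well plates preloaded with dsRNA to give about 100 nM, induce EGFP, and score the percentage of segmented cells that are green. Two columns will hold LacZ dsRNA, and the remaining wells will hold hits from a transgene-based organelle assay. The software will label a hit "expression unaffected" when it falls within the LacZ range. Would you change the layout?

Add untreated wells, buffer-only wells and a second, unrelated dsRNA, and compare them with LacZ before enabling that label. Control dsRNA can reduce the percentage of fly cells expressing inducible EGFP at this dose, and counting them by microscope does not alter that. Two columns of LacZ could define a depressed baseline very precisely, and the software would approve hits that are just as depressed.

Make the second dsRNA with the same protocol, avoiding predicted 19-nucleotide matches to host transcripts, and load the same amount. Put all four conditions on one plate with common induction. Export per-cell intensity as well as percent green across three independent runs.

With both dsRNAs safely inside your allowed difference from untreated cells, keep LacZ. With both similarly reduced, try loading less and retain an equal-dose reference, checking dispensing and handling if buffer wells also dim.

With LacZ alone reduced, you have located the problem in that reagent, though not explained it. Substituting the control and retesting has been done, without a paired test of how well it works. For that outcome, fill the control columns with the second dsRNA and reimage retained hits in both the EGFP and organelle assays.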